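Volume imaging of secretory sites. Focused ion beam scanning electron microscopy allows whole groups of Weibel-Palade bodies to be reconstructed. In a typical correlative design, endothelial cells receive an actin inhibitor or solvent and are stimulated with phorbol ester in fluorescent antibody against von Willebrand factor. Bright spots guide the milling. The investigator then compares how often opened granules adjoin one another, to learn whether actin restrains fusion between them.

Better resolution cannot reveal what the guiding antibody has changed. Actin disruption alone leaves granules open for minutes without increasing cumulative fusion. Adding antibody produces a large rise, probably because trapped cargo stalls clathrin-mediated membrane retrieval. Solvent controls miss this because antibody alone does little. Therefore, prepare inhibitor and solvent samples both with and without antibody during stimulation, and locate sites by labelling after fixation, without permeabilisation. Measure the fraction of fused granules touching another, a proxy for fusion. Take the inhibitor's effect from the antibody-free pair, and attribute any additional difference to the interaction.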